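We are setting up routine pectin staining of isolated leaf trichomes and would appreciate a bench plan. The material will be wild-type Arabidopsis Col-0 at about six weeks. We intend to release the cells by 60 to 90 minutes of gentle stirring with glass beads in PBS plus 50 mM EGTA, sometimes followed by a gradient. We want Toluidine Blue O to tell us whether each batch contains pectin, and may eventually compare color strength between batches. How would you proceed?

The main thing to build in is about an hour of staining. Five minutes in Toluidine Blue O (TBO) is enough for most trichomes released by brief vortexing, but most stirred ones remain nearly colorless, which invites the conclusion that EGTA has extracted their pectin. Given an hour, both become pinkish purple. This applies with or without your gradient. The evidence is qualitative microscopy, so include a check with your first batch.

1. Divide the stirred suspension in two. Leave one half alone and vortex the other with beads for three 30-second bursts.
2. Take two aliquots from each half. Stain one in TBO for 5 minutes and the other for 60, then view all four under the same lighting.
3. Stain another aliquot with Ruthenium Red. Expect uniform red from stirred and vortexed cells alike. This tells you that pectin is there, without guaranteeing that all of it remains.
4. Compare the halves. Earlier color in the vortexed half shows that handling affects staining and that stainable material came through the stirring. It won't tell you the mechanism.
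5. Before comparing color strength between batches, try a series at 5, 30, 60 and 120 minutes and select a time when every batch has stopped darkening. This is a sensible first attempt, but it hasn't been shown to make intensities comparable.

Use the four TBO slides to fix your protocol. Should both halves be colored at 5 minutes, the short incubation is fine for your material. Should both be pale at 60, test the dye on a known pectin-rich specimen and look at the Ruthenium Red aliquot before deciding that pectin is gone. Should the unvortexed half need the full 60 minutes, write the hour into your protocol and keep Ruthenium Red alongside it.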